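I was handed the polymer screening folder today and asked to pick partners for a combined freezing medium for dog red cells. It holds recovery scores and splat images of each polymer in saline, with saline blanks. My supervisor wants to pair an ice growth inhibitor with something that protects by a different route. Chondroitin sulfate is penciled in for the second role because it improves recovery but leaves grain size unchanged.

The pairing assumes that chondroitin sulfate leaves ice alone in blood, yet none of these wafers contained cells. It could become inhibitory in a suspension, and then I might be choosing two ingredients for the same job.

I need washed red cells with and without it, run beside a fresh saline pair. I'll use the protective dose and equal hematocrits, spanning our freezing density. For three independent batches, I'll anneal splats for 20 minutes at −8 °C and take the mean of each field's ten largest grains.

My deciding number is the size with polymer and cells divided by the size with cells alone, which allows for simple obstruction. If that is clearly below one and below the polymer-to-saline ratio, I'll confirm with sucrose sandwiches and reconsider the pairing. If it stays near one at our density, the penciled choice is much better supported.

There is too little evidence to predict which polymers behave this way, and finer ice wouldn't prove the cause of protection. I'll label this one "inactive alone, untested with cells" for now.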